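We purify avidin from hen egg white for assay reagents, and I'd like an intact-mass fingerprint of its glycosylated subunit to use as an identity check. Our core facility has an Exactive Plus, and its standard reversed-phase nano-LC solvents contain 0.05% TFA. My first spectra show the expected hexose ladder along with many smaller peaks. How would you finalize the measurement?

Make sure the fingerprint belongs to the protein before you lock it in. Bound TFA adds multiples of 113.993 Da and drains intensity from the real ladder.

Ask the core to turn on All Ion Fragmentation at the minimum, 10 eV. They may offer in-source CID instead, but on this model its highest voltage can fail to dislodge TFA that the collision cell readily removes.

Next, if you can afford poorer separation, keep that setting and prepare both solvents with 0.05% difluoroacetic acid and no TFA. Together these changes should make adducts barely detectable. Using half as much TFA, or an equal mix of the acids, will not.

Inject each condition three times and follow satellite-to-parent ratios for large, medium and small ladder peaks. Difluoroacetic acid adds 96.002 Da per adduct and raises charge by about one, so choose charge states afresh. Favor the condition with the most reproducible, cleanly resolved glycoforms.

I am extrapolating to avidin from sparse evidence. Compare activation on and off to verify that adducts disappear while the sugars stay attached.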